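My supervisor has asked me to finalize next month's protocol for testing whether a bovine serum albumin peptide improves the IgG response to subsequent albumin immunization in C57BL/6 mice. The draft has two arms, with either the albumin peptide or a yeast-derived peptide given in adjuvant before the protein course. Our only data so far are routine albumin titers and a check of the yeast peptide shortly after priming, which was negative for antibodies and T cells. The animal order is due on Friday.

Above all, I must add an arm that gets adjuvant without peptide, on the same dates and with the same albumin course. Otherwise a useless albumin peptide could look successful simply because the yeast arm dropped. A peptide with no resemblance to the antigen can cost about two thirds of the eventual titer. Our negative check offers little comfort, because responses to a control can surface only after the protein doses.

Support for this effect is thin, and our peptide may be harmless. I would worry less had it ever matched adjuvant alone over the whole schedule. The new arm will test exactly that, with no assumed correction. I also want buffer-primed mice to isolate the adjuvant's contribution and, budget permitting, another unrelated peptide.

Next comes the order. Our routine titers will supply s, the standard deviation on the log10 scale. Roughly 16s²/d² animals per arm gives 80% power for a log difference d. To detect a doubling, d is 0.3, so an s of 0.3 would require sixteen, plus a margin for making several comparisons.

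I'll fix the analysis now as ANOVA on log10 titers with Tukey confidence intervals. With T, C and A as the albumin peptide, yeast peptide and adjuvant means, the draft measures only T − C. That is the sum of T − A, the benefit I care about, and A − C, any suppression. I'll report all three as 10^difference.

Success requires T above A as well as C. A low C with T close to A means the control suppressed the response, while imprecise estimates mean no verdict.

The terminal samples need to cover yeast peptide responses and albumin-specific cytokines, compared against the adjuvant arm. I'll coat plates with individual albumin peptides too, because priming might increase binding to its own and overlapping peptides while whole-protein titers stay flat. Only after that will I propose any mechanistic work.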